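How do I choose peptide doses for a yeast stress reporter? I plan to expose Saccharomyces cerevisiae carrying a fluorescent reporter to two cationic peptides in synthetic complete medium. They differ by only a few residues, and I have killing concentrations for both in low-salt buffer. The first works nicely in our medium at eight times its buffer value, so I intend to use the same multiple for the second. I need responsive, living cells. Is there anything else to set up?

Your eightfold multiple belongs to the first peptide, and you have no measurement of the second in medium. Near-identical peptides can need quite different adjustments. With Candida albicans in dilute RPMI cultures, one cecropin D derivative inhibits by 90% at the concentration that kills 99.9% in buffer, but a close analogue requires about 30 times its buffer figure. Whether baker's yeast in your medium shows such a split isn't established, so check directly. Otherwise, a dim reporter could mean either too little peptide or dead cells.

Set up twofold dilutions of each peptide in synthetic complete medium, starting above its buffer killing concentration and continuing below it. Include untreated yeast, and match the reporter assay's density and timing.

Measure XTT reduction, find the dose giving 90% inhibition, and test the doses under it with Sytox Orange. You want partly reduced activity with largely intact membranes. Use closer spacing if no well offers both, and plate for colonies to confirm survival.

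Run the reporter at whichever dose passes for each peptide, regardless of its multiple of the buffer value.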